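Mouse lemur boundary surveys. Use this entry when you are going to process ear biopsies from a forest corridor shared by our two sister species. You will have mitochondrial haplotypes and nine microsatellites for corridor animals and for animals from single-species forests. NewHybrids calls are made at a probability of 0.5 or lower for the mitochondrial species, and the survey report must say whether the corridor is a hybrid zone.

1. Record hybrid calls as putative, because this analysis can mislabel roughly a tenth of pure mouse lemurs.
2. Simulate pure, F1, F2 and backcross animals from the single-species forests and analyze them identically, to measure false calls and hybrid recovery.
3. Vary which field animals run together, because most calls can vanish on regrouping.
4. Declare a hybrid zone if false calls are rare, simulated hybrids are recovered, and corridor calls consistently far exceed the false rate.
5. Otherwise, try a stricter cutoff and send suspects and references for typing at thousands of SNPs, which separates pure animals from recent hybrids.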